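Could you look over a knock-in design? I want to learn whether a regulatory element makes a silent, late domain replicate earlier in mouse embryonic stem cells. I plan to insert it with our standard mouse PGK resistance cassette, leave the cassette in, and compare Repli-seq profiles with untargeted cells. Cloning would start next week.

Your marker could produce the shift you are looking for. Upstream of Ptn in these cells, a short mouse PGK cassette can advance replication, whereas its human PGK counterpart causes no detectable advance. Build yours with human PGK and end the short transcript with a polyA signal, because human PGK can also advance timing when it drives a long gene. Other loci or constructs may rank the promoters differently, so profile two independent cassette-only clones at your site alongside parental cells. Attribute to the element only what exceeds that cassette-only baseline.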